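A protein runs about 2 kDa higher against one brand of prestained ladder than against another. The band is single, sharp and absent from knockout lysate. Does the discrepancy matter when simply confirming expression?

No, it does not matter. A single, sharp band that disappears in the knockout is strong evidence that you are detecting the right protein, and a 2 kDa disagreement between ladders is normal.

Prestained markers carry dyes that alter their migration, and manufacturers use different proteins, dyes and calibrations. Their apparent sizes also shift with the gel and running buffer, so check that you are reading the chart for your system. Your own protein need not run exactly at its calculated mass either.

Pick one ladder and use it throughout, name it in your methods, and report the size as approximate. For the figure, show the knockout lane beside your sample, with marker positions and a loading control. If you ever need a better size estimate, use an unstained ladder, but for confirming expression you already have what you need.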